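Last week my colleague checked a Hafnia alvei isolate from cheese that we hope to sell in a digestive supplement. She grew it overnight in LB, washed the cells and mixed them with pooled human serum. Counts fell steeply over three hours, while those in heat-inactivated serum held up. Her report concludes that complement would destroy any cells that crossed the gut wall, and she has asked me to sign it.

I would not sign yet. Hafnia is related to E. coli, which can die in serum after growth in LB yet multiply there after growth in minimal medium. Limited mouse evidence suggests that gut-grown cells resemble the minimal-medium cultures. She should grow the isolate in LB and M9 with 0.4% glucose in parallel, wash it, and assay it without recovery in broth. If possible, she should also test uncultured cells from the feces of mice carrying only this isolate. Her conclusion should rest on the highest ratio of final to starting counts.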